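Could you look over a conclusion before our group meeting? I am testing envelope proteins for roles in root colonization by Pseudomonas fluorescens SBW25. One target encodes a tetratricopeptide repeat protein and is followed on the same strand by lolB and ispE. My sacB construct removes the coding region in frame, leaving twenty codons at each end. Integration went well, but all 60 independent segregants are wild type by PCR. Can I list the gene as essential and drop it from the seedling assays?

Listing it as essential could blame your target for a requirement that belongs to lolB and ispE. Both are essential, and an in-frame deletion can starve them of expression by removing an internal promoter or destabilizing the message. Your screen puts mutant frequency below about 3/60, or 5%, at 95% confidence, but does not identify the cause.

The corresponding P. aeruginosa gene, lbcA, resists in-frame deletion yet accepts a gentamicin cassette, only in the operon's direction. Follow that precedent.

1. Put aacC1 between your existing arms, pointing toward lolB, with its own promoter and no terminator.
2. Preserve the ribosome-binding site and start codon of lolB.
3. Counterselect on sucrose plus gentamicin.
4. Confirm that the vector and every intact target copy are gone, since single crossovers also resist gentamicin.
5. Keep the cassette permanently.

The precedent is qualitative, and rescue by the cassette's promoter is untested, so compare both downstream transcripts with wild type. Credit the target with a colonization defect only if supplying it alone in trans restores colonization.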